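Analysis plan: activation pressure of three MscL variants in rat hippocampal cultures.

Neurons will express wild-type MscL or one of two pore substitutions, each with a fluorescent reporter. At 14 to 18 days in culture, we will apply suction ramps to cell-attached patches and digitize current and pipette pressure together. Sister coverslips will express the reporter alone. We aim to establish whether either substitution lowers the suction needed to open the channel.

The primary outcome will be the threshold of full responses obtained through repeated suction. Early cycles often evoke partial responses whose thresholds barely distinguish variants, probably because the cytoskeleton initially resists stretch. Scoring the first ramp and discarding later changes as drift could erase a real effect, and pooling all sweeps would dilute it.

**Acquisition.** Pipettes will be matched across groups at 6–10 MΩ. Each ramp will continue through any flickers to about 150 mmHg, followed by release and recovery. We will repeat ramps to obtain several full responses. Pilot recordings will fix the ramp rate, rest interval and maximum cycle count, starting from ten cycles because no optimum is known.

**Scoring.** An analyst blind to variant and pressure will label bursts of small events as partial, and larger, less noisy currents that close sharply on release as full. Sweeps that fail to regain baseline will be rejected. Threshold will be the measured pressure at the first evoked current or clear change in slope.

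**Comparison.** Each class will be averaged separately within each patch. Variants will be compared on full thresholds, with cells as replicates. We will also report partial thresholds, cycles to conversion and the fraction of patches that never convert. A missing full threshold will never be replaced with a partial one.

**Validation.** Reporter-only neurons will receive identical stimulation and should show no comparable current. Plots of threshold against cycle will show whether full responses have stabilized. Excised patches, which have less cytoskeletal support, should give thresholds near the full values.

**Interpretation.** This approach rests on limited evidence, and the cytoskeletal explanation is an inference. Partial thresholds near the pressure ceiling may look artificially alike. Our conclusions will concern repeatedly stretched patches, since early responses may better represent undisturbed neurons.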